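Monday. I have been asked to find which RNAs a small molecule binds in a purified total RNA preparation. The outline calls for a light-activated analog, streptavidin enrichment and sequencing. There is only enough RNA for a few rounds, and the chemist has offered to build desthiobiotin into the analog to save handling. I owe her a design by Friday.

Her shortcut is attractive, since tagging later could cost me half my material. But selectivity matters more here. Desthiobiotin or its linker may cling loosely to many RNAs, and light would lock it there, swamping my target in the reads. Successful competition would not exclude that.

I will request a compact diazirine-alkyne analog and a matching compound without the ligand. I will crosslink each, click on desthiobiotin azide afterwards, capture, and compare their libraries. This preference rests on a single ligand–riboswitch system, so I will first measure unrelated transcript recovery by RT-qPCR.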